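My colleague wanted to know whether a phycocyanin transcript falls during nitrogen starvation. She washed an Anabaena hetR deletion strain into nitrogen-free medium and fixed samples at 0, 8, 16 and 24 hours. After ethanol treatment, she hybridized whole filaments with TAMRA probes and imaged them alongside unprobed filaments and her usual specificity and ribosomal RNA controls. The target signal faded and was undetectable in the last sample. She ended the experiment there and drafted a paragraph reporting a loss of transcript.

Her stopping point is reasonable, and the standard analysis applies.

A blank after a day without nitrogen deserves suspicion when the cells being scored are intact heterocysts. Their newly completed envelope seems to hinder ethanol permeabilization for a while, so they may lose labeling around 24 hours and regain it around 48. In that situation I would request later samples and independent staging of any cells that lit up again.

This strain, however, lacks hetR and does not begin heterocyst differentiation. Its filaments consist of vegetative cells, which never lay down the heterocyst envelope. The suspected cause of that temporary blank is missing, and a second day of starvation is unnecessary for her question.

To finish, she should outline cells in brightfield so that dim ones are not overlooked, and verify that acquisition settings were constant. She should then calculate k, the probe-channel intensity divided by the pigment-channel intensity, in unprobed filaments. Since starvation changes pigmentation, each time point should use its own unprobed sample. For each hybridized cell, corrected signal is probe intensity minus k times pigment intensity.

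Next, she should inspect the controls she already collected. The specificity control should be near background, and the ribosomal probe should confirm that hybridization worked in each batch. She can set a detection threshold from the spread of corrected values in unprobed cells. She should average within each culture and show the variation between cultures, since neighbors in a filament are not independent replicates.

If the decline survives those routine steps, her paragraph can stand. I would word the conclusion as a fall in phycocyanin mRNA to below the detection limit by 24 hours in this mutant. The images measure abundance, so she should leave open whether slower synthesis or faster decay produced it.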